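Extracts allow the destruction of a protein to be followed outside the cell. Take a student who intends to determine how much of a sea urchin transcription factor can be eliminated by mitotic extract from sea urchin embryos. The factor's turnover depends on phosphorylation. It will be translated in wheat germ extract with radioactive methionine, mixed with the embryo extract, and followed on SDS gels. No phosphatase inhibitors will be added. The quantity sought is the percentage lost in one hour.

A single time course cannot show whether the endpoint reflects the extract or the way the substrate was made. Mouse Myf5 translated in reticulocyte lysate illustrates the problem. It arrives already phosphorylated, and mitotic Xenopus egg extract degrades it less completely than Myf5 first treated with phosphatase. The untreated protein is quicker to reach a heavily phosphorylated form that resists destruction.

Whether a sea urchin factor made in wheat germ behaves this way is unsettled. If it does, the student's percentage will understate what the extract can do. Because the factor's turnover depends on phosphorylation, she should compare preparations and watch for a change in either direction.

1. Divide one labeled translation into three portions, and keep the first untreated.
2. Incubate the second with agarose-bound alkaline phosphatase for 30 minutes at 37°C, using enough enzyme to collapse the protein to its fastest gel band.
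3. Incubate the third identically with plain beads. This mock reveals effects of warming and handling.
4. Pass each portion through a desalting spin column equilibrated in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
5. Add 2 µL of each to 18 µL of the same mitotic extract. Hold all three at one temperature suited to the extract (25°C is used for Xenopus), and sample from time zero through one hour.
6. Run an SDS gel. Sum all of the factor's bands at each time and divide by the sum at time zero, so that a shift in mobility is not counted as loss.
7. Compare final levels as well as rates. Repeat to confirm any difference, since translations and extracts vary.

If all three portions agree, use untreated substrate. If the mock departs from untreated material, handling contributes, so measure the phosphatase effect against the mock. If only the phosphatase portion differs, report both treated and untreated percentages.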